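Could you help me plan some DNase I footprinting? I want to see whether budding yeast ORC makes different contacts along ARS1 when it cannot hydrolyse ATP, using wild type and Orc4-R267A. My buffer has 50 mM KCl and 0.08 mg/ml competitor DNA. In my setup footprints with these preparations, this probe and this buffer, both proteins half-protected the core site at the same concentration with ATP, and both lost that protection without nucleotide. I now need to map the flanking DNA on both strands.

Go ahead with the two proteins. The worry with R267A arises in more stringent binding reactions, such as gel shifts at 150 mM KCl with 0.3 mg/ml competitor. There it loses ATP-stimulated binding, and you would need wild type with ATPγS to suppress hydrolysis while keeping the origin occupied. Your titration already shows matched, ATP-dependent binding below saturation in the very assay you will use, so unequal occupancy is not confounding this comparison.

Label each strand in a separate probe preparation. Incubate each with equal concentrations of wild type or mutant plus ATP, using enough ORC to protect the core site fully. Digest lightly, so that most molecules are cut no more than once, and run the products beside a protein-free digest and a sequencing ladder.

Normalise each lane to bands well outside the footprint. At every position, calculate protection as 1 − (intensity with ORC/intensity without ORC), then compare the profiles across independent repeats, including any hypersensitive sites. Keep the present buffer throughout, and state it when you report the maps.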